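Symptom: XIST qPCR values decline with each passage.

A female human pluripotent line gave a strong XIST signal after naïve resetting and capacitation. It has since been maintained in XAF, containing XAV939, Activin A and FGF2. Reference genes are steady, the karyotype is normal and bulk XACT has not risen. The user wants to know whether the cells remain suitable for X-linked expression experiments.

Likely cause: The inactive X is eroding. Wnt inhibition in XAF does not prevent this, and XIST may be gone in under two months. Neither normal chromosomes nor low bulk XACT rules it out.

Confirmation: Perform XIST and XACT RNA-FISH with H3K27me3 immunostaining on current cells and on coverslips from the end of capacitation. Look for nuclei with neither an XIST cloud nor an H3K27me3 domain, accompanied by biallelic XACT. Never diagnose from XACT alone, which some freshly inactivated chromosomes still express.

Remedy: Restart from cells frozen just after capacitation, and use E8 as the expansion medium. Feeding E8 to the affected culture will not restore lost silencing. Simply omitting XAV939 is not an established fix either, because the media differ in many ingredients. Continue regular qPCR, repeat the staining after about three weeks and at collection, and keep the culture short, as prolonged growth in E8 also ends in erosion.

Caution: Evidence is limited to one line. To test another, divide one capacitated batch between both media and follow the eroded fractions.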